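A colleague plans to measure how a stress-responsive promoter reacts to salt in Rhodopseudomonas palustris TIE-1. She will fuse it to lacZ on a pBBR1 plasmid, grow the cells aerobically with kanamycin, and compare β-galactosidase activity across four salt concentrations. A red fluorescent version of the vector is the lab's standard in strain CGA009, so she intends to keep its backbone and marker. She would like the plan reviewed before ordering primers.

Reporter activity comes from both the promoter's output and the number of plasmids the cells retain. In aerobic CGA009, pBBR1 carrying mRFP holds up well under kanamycin, but with lacZ as cargo it drops below one copy per chromosome while the culture keeps growing. The red vector therefore cannot vouch for her fusion. Gentamicin sulfate at 300 µg/mL, with the matching marker, gives the lacZ plasmid several copies or more in that strain.

Whether TIE-1 behaves alike is unknown, so she needs to measure maintenance there. She should start with a gentamicin marker and confirm that the drug stops untransformed TIE-1. Next she should grow three independent transformants at each salt concentration for the full assay period, extract total DNA, and divide marker copies by chromosomal dxs copies using qPCR. Wild type and pBBR1-mRFP with the same marker serve as controls.

Any ratio below one means poor maintenance, and the construct needs reworking. If every clone has several copies and the clones agree in activity, she should run the salt series.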